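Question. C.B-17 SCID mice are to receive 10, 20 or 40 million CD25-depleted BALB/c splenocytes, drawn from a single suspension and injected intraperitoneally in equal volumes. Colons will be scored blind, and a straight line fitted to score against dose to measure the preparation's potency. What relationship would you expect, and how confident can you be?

Model answer. A dilution series fixes the ratios among components while varying the abundance of each. A steadily rising response is reasonable if all the active components push one way. If some can jointly produce an inhibitor once they are plentiful enough, the curve may turn downward.

Depleted spleen has that capacity. Its conventional CD4 cells attack the gut but can also become regulatory T cells. Its B cells support the accumulation of those converts, and it retains Foxp3+ cells that lack CD25. In C57BL/6 Rag2-deficient recipients these three together prevent disease when the conventional pool reaches about 6 million. Thus 20 million splenocytes cause colitis, while 40 million can protect. Purified CD4 cells show no such reversal at comparable T cell numbers.

I would suspect a hump-shaped curve here, through which a straight line could misleadingly suggest little potency. My confidence is limited, because strain, host and microbiota differ, and the turning point could move or be absent.

The experiment must allow for the highest dose being the least pathogenic. Stain the suspension for CD4, CD25, Foxp3 and CD19, and express every dose as absolute subset counts. Compare groups separately, with histology on one fixed date, and measure Foxp3+ cells among blood CD4 cells on days 14 and 28. If the reversal carries over, the top group should show more regulatory cells and healthier colons, and a lower dose should be chosen for inducing disease.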